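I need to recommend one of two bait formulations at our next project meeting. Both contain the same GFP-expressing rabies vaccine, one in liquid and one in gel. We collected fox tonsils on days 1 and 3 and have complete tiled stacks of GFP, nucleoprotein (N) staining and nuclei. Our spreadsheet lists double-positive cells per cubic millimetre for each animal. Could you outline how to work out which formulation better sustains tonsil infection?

A ranking taken straight from that spreadsheet could confuse keeping GFP with keeping infected cells. The markers overlap on day 1, but by day 3 N has accumulated and some heavily stained cells lack GFP fluorescence. Your late values omit those cells, and the omission need not be equal between formulations.

First, return to the stacks and identify foci with the green channel hidden. Accept all nucleated cells with cytoplasmic N above a cutoff derived from unvaccinated and secondary-only controls. Look for inclusions, and flag debris or staining restricted to phagosomes.

Next, reveal GFP and label those cells as double-positive or N-only. Add the two classes and divide by the complete surveyed volume. Compare formulations by their day 3 densities and their day 3 to day 1 ratios, treating animals as the replicates.

Show the N-only share for every group and day, since existing evidence is too sparse to supply a correction factor. Finally, describe the outcome as persistence of antigen-positive cells. Claims about productive infection or successful immunisation need separate evidence.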